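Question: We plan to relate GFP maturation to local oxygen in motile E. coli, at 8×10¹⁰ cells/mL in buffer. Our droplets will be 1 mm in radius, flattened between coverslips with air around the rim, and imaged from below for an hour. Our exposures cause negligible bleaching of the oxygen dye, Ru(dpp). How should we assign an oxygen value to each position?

Best answer: Photobleaching is the usual worry, but your exposures take care of that. I'd ask instead whether the sample stays optically the same throughout. When it doesn't, its changes get credited to the reporter. In silk and tissue-matrix gels, the crosslinking reagents dim the matrix's own glow, possibly by oxidation, so crosslinking followed by fluorescence reads too low.

Your droplet's centre will run out of oxygen, and the cells there will stop swimming and sink into a scattering layer beneath the dye. Since dimmer means more oxygen, you'd conclude that GFP fails to mature where oxygen is available.

Well-mixed density standards lack that layer and won't reliably correct it. Pair every dye frame with bright-field, outline the dense core afresh each time, and confirm at high magnification that its cells are immotile. Label it inferred anoxic, and convert intensity only in the motile shell.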